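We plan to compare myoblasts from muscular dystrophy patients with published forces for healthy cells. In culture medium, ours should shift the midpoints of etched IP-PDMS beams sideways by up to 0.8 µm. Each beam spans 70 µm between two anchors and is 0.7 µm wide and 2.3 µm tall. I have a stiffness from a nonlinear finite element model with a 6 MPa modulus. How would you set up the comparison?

Multiplying deflection by a simulated stiffness is the usual route, but here it gives forces about threefold too low, so normal cells could look weak. Calibrating in air would overshoot about sixfold.

Instead, use an atomic force microscope to press identically processed beams sideways at their midpoints in 37°C medium. Calculate k = k_c/[(S − 1)cos²θ], where k_c is the calibrated cantilever's stiffness, θ is its tilt, and S is the force curve's slope on rigid substrate divided by that on the beam. Convert your deflections with F = kδ, and compare those forces with the healthy values.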